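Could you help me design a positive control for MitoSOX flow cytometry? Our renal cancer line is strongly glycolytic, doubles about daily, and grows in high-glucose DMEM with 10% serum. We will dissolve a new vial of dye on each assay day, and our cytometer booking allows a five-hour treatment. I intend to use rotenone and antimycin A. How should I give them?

Most people would worry first about oxidized dye stock, but your fresh vials take care of that.

I would think about the fact that you are blocking one pathway in cells with a plentiful alternative. As long as a fallback carries the load, the consequences of a block can stay hidden. Nitric oxide, for instance, inhibits bacterial respiration and protects against a β-lactam antibiotic in minimal medium, yet barely protects in broth, probably because other energy routes remain open.

Your cells' fallback is glucose, which probably furnishes both ATP and NADPH for antioxidant defense. Dosing the growth medium could therefore give so little signal that you would abandon a good assay.

Even high inhibitor doses may barely raise MitoSOX while glucose remains. Giving them without glucose can produce a large increase that starvation alone does not. Rinse twice with warm PBS, then add glucose-free DMEM with normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin. Try 1–10 µM antimycin too. After five hours, stain with 5 µM MitoSOX for 30 minutes, preferably avoiding standard HBSS, which contains glucose. Results elsewhere are inconsistent, so on your first day run vehicle and inhibitors in both media, and let the live-cell medians show whether your line needs withdrawal.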